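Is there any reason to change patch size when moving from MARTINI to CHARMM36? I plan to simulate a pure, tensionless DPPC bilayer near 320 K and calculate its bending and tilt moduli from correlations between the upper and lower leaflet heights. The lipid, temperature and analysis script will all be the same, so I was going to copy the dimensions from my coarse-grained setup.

Yes, there can be. The leaflets stop undulating together near a wavevector qd that is about 25% lower in CHARMM36, roughly 0.8 against 1.1 nm⁻¹. Your fitting range shrinks with it. The required lipid count scales as 1/qd², so retaining the same number of points takes nearly twice the lipids. Running longer creates no new points.

From a CHARMM36 trial run, calculate the leaflet height cross-spectrum C(q) = Re⟨h₊(q)h₋(q)*⟩. Fit both moduli and qd over q < 0.9qd using

L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴],

where L is the box side. Count the distinct nonzero values of (2π/L)√(i² + j²), for integers i and j, inside that range. Four only just permits a fit, so repeat it with different time blocks and cutoffs.

If you have enough values and the moduli are steady to the precision you need, keep your box. If it falls short, make about 1,800 lipids your next attempt, and accept that size once you see the errors drop and the fits settle.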